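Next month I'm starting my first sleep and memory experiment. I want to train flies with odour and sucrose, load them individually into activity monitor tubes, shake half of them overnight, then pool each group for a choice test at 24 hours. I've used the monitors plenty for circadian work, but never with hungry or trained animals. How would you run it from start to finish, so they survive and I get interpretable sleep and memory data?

I'd feed them overnight, starve them again and move the test to about 48 hours. Flies must be hungry to express sugar memory, but those kept starved after training can consolidate it without sleep, so you could miss a shaking effect.

Starve flies aged 3 to 5 days for 18 to 20 hours on 1% agar. Late in the light phase, give two minutes of one odour alone, then two minutes of the other with dried sucrose, training reciprocal groups too. Aspirate them without anaesthesia into tubes of standard cornmeal food. Avoid the usual 5% sucrose and 2% agar, because meeting the training sugar again on its own can weaken the memory. That happens in housing vials and may apply to monitor tubes too.

Shake half for two seconds at random within every 20 seconds all night, keeping controls isolated from vibration. Pool onto agar at lights-on and test about 30 hours later, leaving a subset in the monitors to measure rebound. Aim for eight reciprocal pairs per condition across several days, with 30 to 50 flies per group. Score sleep as five minutes of inactivity, exclude dead flies, and check odour and sugar responses in shaken siblings.

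If 24 hours is essential, use plain agar tubes and shorten the initial starvation to about 16 hours, accepting that hunger itself reduces sleep.

Either way, pilot one monitor per condition first, aiming for over 90% survival and sleep loss, and confirm that unshaken flies still remember. If shaken flies die, shorten starvation or use females.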